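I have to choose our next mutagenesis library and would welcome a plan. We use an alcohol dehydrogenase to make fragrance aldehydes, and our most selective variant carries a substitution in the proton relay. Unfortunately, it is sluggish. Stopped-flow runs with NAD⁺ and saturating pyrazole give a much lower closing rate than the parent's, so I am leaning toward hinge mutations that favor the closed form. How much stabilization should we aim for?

You may need none, so first find out whether closing is really impaired. Your rate includes what happens once pyrazole is bound, namely deprotonation and adduct formation. No concentration overcomes a delay in that first-order stage, and a relay substitution is a likely way to create one. A hinge library could end up addressing a motion that already works.

1. Set up parent and variant with three traps: pyrazole, trifluoroethanol (loses a proton but makes no adduct) and caprate (has no proton to lose). This matters most, because closure that precedes trapping must have the same constants whichever you use.

2. Load enzyme in one syringe and cofactor with trap in the other. Try 2 µM sites, spanning 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol, and titrate the other traps too. Record 320–340 nm emission with 295 nm excitation.

3. Describe each series by k_obs = k_lim[A][L]/(K_ia·K_L + K_A[L] + K_L[A] + [A][L]), where A is NAD⁺ and L is trap. Remove an unconstrained K_ia term. A plain hyperbola suffices when trap concentration makes no difference.

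4. See whether the variant's losses in k_lim and k_lim/K_A are shared or belong mainly to one trap.

5. Repeat under nitrogen in barely buffered sodium sulfate with 10 µM phenol red, reading 559 nm. If a slow rate unique to one trap tracks acid release and climbs with pH, suspect deprotonation of the ternary complex.

6. Numerically integrate the whole scheme to fit the fastest trap's progress curves simultaneously, with individual fluorescence factors for the enzyme species. Take closing and reopening constants from this fit, since k_lim need not equal either. Require dissociation constants consistent with steady-state kinetics, and reject fits demanding very different closure for different traps.

If k_close/k_open is near the parent's and closing comfortably outpaces turnover, shelve the hinge library and investigate proton transfer and other later steps. If all traps reveal a closure defect, the parent-to-variant ratio of that equilibrium constant is your rough target.

Allow some margin. This approach has little testing across mutants, the constants depend on the model, and your best trap may still restrict the rate. Check that they also reproduce your other traps' curves before ordering primers.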